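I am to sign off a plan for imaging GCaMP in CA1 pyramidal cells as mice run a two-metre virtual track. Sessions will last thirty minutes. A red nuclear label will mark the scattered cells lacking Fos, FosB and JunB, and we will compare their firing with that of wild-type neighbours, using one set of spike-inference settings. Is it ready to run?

Two groups will be ranked on an indirect score, which misleads if something else that feeds it differs between them. In memory tests, calling a lookalike picture "new" earns credit for spotting a change, so pictures whose originals never come to mind score undeservedly well.

Here the extra ingredient would be fluorescence per spike. Fos-induced CA1 cells give less of it than non-induced cells in slices, so shared settings probably undercount their firing.

But our label marks a deletion, and cells lacking these three genes give about the same signal per spike as wild-type cells. The inequality that the bias needs is missing. I'll approve the plan as written, with both groups processed identically.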